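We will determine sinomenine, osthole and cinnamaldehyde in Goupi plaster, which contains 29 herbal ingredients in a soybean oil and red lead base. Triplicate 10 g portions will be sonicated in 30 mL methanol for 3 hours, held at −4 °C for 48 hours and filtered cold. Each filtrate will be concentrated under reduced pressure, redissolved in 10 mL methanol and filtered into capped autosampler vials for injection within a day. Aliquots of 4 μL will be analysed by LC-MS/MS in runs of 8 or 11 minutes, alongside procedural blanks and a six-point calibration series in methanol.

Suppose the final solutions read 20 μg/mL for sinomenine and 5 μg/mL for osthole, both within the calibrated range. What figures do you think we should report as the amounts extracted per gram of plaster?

The calibration gives the concentration in the final solution. Because each filtrate is concentrated and redissolved, the material recovered from 10 g of plaster ends up in 10 mL. Neither the initial 30 mL nor the 4 μL injection enters the calculation.

Could the concentrations change while the vials await injection? That would require appreciable decomposition or evaporation within a day. Sinomenine and osthole are essentially non-volatile and should be stable in methanol for that long under ordinary autosampler conditions, while the caps limit solvent loss. The wait is no reason to adjust either figure.

For sinomenine, 20 μg/mL × 10 mL gives 200 μg from 10 g. For osthole, 5 μg/mL × 10 mL gives 50 μg from 10 g.

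Report **20 μg of sinomenine and 5 μg of osthole extracted per gram of plaster**, giving each as the mean of the three portions with its standard deviation.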